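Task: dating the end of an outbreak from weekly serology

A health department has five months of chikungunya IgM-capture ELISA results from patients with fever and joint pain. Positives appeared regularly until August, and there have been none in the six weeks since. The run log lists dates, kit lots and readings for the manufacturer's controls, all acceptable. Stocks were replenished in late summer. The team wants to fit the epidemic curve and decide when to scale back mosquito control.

The usual approach is to plot every result from a passing run, but a passing run may be unable to detect cases. Where kit controls consist of biotinylated IgM, they bind streptavidin-enzyme without help from antigen or detection antibody. A lot with either reagent defective can thus create a convincing end to an outbreak.

Action:

1. Suspend the curve fitting. Flag negatives as unverified wherever no known chikungunya IgM serum read positive in the same run, and mark lot changes on the timeline.

2. Retest flagged specimens, starting with the last six weeks. Include negative serum and an independently confirmed weak chikungunya IgM serum. The deciding check is that this serum reads positive, whatever the kit controls show.

3. If it reads negative, move testing to a working lot or another validated assay and notify the supplier. To trace the fault, exchange reagents with a good lot one at a time, without reporting patient results from those mixtures.

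4. Rebuild the curve from verified runs. Consider reducing mosquito control only if the decline remains.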